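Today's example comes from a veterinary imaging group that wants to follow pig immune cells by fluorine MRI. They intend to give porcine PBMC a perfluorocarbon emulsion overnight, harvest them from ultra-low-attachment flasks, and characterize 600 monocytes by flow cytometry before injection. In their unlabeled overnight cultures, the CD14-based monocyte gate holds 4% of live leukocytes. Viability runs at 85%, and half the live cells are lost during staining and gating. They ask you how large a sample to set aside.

Many of you will say 15,000 live events, and the careful ones will triple it. Both answers could leave you far short.

With human PBMC, this labeling can shrink the measured CD11b+CD14+ fraction by around an order of magnitude, even when you scrape low-attachment flasks. Meanwhile, the harvest can be viable, well labeled and able to stimulate T cells. So monocyte recovery needs a check of its own. The human evidence is slender, and we cannot assume that pigs match it. We borrow the number only to size a pilot.

First, take your baseline from unlabeled cells given identical culture and harvest. We have that, at 4%.

Second, multiply by 0.06 to 0.12. If pigs behave like people, you will see around a quarter to a half of one percent.

Third, divide your target by the baseline times 0.05, which leaves a little margin. Six hundred divided by 0.002 is 300,000 live events.

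Fourth, divide by 0.85 for viability and by 0.5 for processing. You should stain about 710,000 cells and tell the cytometer to stop at 600 monocytes.

Fifth, run labeled and unlabeled pairs from several pigs, including the usual journey from the farm. Your working factor becomes a little less than the smallest labeled-to-unlabeled ratio.

Where might the cells go? They may cling to the plastic, or they may pull CD14 inside as they take up emulsion. That remains unsettled. Compare absolute yields, look at the emptied flask, and stain a cold EDTA rinse. Add a pig-validated identification that does not depend on CD14. Monocytes in the rinse point to adherence, and normal numbers with faint CD14 point to marker loss.

Finally, remember that there is no validated harvesting remedy. When cells really are missing, a longer acquisition improves your precision, but those you count may be atypical.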